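On a quick reading, a plant hormone receptor "re-engineered for a new chemical" has stopped responding to its hormone. In fact, high hormone doses still switch it on weakly, probably because its pocket keeps some affinity.

Likewise, an adrenaline receptor with an "uncoupling" mutation still gives a substantial calcium signal when overexpressed. Little reaches the cell surface, but amplification probably makes that little count. Both alterations reduce an activity that their descriptions seem to abolish.

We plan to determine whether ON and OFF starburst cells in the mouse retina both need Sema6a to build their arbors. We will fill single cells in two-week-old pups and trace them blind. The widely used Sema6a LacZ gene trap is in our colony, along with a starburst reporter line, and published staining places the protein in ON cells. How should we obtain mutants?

The available allele also alters something without removing it, and whatever activity survives may satisfy an undemanding process. Here the intact coding exons correspond to the old binding pocket, and splicing around the cassette could supply a little protein, like the few surface receptors. A real requirement would then be missed.

Despite its strong ON phenotype, this trap apparently retains enough function to spare OFF cells, whose arbors lose nearly half their area in juvenile nulls. Test necessity with a deletion:

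1. Cross males carrying an early-disrupting floxed allele to Sox2-Cre females.
2. Backcross for about five generations, removing Cre, then intercross heterozygotes.
3. Confirm protein loss by western blot, and measure both cell types against wild-type littermates.
4. Recheck the supposed absence from OFF cells with a tagged allele, imaging whole cells across development.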